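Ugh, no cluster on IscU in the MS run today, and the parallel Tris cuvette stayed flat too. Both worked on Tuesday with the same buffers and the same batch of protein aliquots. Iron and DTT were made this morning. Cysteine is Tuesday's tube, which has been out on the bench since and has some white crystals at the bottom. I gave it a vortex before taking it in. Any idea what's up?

It's almost certainly the cysteine. In air it oxidises to poorly soluble cystine, which would be your white crystals, and vortexing won't reverse that. Losing the sulfur source explains why both the MS run and the cuvette failed.

Make a fresh stock from powder in degassed buffer inside the chamber, checking the pH if it's the hydrochloride. Try it in the cuvette first, changing nothing else, and look for growth around 456 nm. If that works, go back to the MS and freeze single-use cysteine aliquots for next time.

If it stays flat, check the chamber's oxygen reading and use freshly degassed buffer, since oxygen could also kill both reactions. After that, thaw new protein and test the desulfurase for sulfide production with a methylene blue assay.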